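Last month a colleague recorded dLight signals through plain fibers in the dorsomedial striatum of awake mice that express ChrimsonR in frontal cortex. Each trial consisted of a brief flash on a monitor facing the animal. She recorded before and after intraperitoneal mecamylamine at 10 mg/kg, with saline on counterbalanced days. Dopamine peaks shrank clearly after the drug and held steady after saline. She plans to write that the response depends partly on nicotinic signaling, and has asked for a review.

Her design supports that conclusion. Injected mecamylamine becomes misleading when dopamine is driven by optogenetic stimulation of corticostriatal terminals. That response can survive 10 mg/kg, even though infusing the drug at the recording site through an optofluid cannula removes more than half of it. An unchanged peak in such an experiment would call for local infusion.

These mice carry an opsin, but the trigger on every trial was a flash on a monitor. Visually evoked dopamine is strongly reduced by this systemic dose, so her route suits her question and she needs no new implants.

She should finish the analysis as usual. She can take the peak within two seconds of each flash, average by recording, and calculate percent remaining as 100 × post-injection peak / baseline peak. Any z-scoring should use a single mean and standard deviation across the before and after recordings. She should then compare drug with saline within mice.

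Her sentence can stand as written. It rightly leaves the location of the receptors open, since an injection acts throughout the body.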